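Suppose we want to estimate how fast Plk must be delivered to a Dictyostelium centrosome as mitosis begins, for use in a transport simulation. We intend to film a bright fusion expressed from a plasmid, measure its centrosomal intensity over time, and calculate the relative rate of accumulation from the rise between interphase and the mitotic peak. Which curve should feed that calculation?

Start from what the camera records. After background subtraction and bleaching correction, intensity is F(t) = b × N(t), where b is brightness per molecule and N is the number of tagged molecules at the centrosome. The relative net accumulation rate is (dF/dt)/F_peak, which equals (dN/dt)/N_peak.

Brightness cancels, but anything that changes the shape of N(t) remains. In Dictyostelium that shape depends on the construct: overexpressed Plk and Nek2 fusions are centrosomal throughout the cycle, while knock-ins are detectable there only around mitosis. Excess protein may bind outside its normal window, although the fusions also differ in tag and, for Plk, kinase activity. Rescaling cannot recover the native curve, and matching permanent staining from a single-band antibody would not validate the plasmid's curve.

It follows that we should improve signal through b alone. Knock mNeonGreen into the Plk locus at the C-terminus, adding no promoter. If it is dim, use two differently encoded copies joined by GSSGSS. Film every 15 seconds with mScarlet-α-tubulin, align cells at microtubule breakdown, and give the simulation the normalized rising slope of the knock-in curve.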